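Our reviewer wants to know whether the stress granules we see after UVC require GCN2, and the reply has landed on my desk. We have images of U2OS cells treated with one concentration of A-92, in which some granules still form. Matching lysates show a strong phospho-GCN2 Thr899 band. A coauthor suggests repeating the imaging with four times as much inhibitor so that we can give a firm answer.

Before interpreting granules, I need to know whether the drug blocked signaling, and neither observation tells me. Thr899 autophosphorylation can persist at A-92 doses that already prevent eIF2α phosphorylation. Some UV-induced granules also form after GCN2 depletion. Our present dose could be fine, whereas quadrupling it could make the drug raise phospho-eIF2α itself and confound the images.

I will bracket our concentration with twofold steps, covering roughly 1.25 to 20 µM, plus vehicle. Half the dishes at each step will get UVC and half will not, with exposure and recovery copied from the imaging protocol. Then I will blot for eIF2α phosphorylated on Ser51, total eIF2α and a loading control.

Dividing the phospho signal by total eIF2α gives R. From each irradiated, drug-treated R, I subtract the unirradiated vehicle R. I then divide by the difference between irradiated and unirradiated vehicle R values. This tells me how much of the UV response is left.

We should image at the first dose in the ascending series that leaves almost none, provided the same dose causes no increase in unirradiated dishes. That holds however intense phospho-GCN2 looks. If phosphorylation returns at greater concentrations, those unirradiated dishes will show whether the drug is responsible.

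The reviewer will also need genetic support. GCN2 knockdown should prevent the Ser51 increase and give granule counts resembling those at the chosen dose. If PERK, PKR or HRI contributes under our conditions, I will use phospho-eIF2α in irradiated knockdown cells as the floor. Granules lost under both treatments support a role for GCN2, while those surviving both give me no reason to escalate.

Experience with A-92 varies among laboratories, so I should verify the disagreement between Thr899 and Ser51 in our own samples before invoking it. Both blots will go into the response.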